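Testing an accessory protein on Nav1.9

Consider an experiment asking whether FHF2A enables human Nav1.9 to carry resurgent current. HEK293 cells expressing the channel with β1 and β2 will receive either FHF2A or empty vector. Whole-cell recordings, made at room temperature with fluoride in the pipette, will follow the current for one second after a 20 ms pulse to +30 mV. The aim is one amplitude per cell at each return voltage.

Two currents can follow the tail. Fast resurgence appears with FHF2A, whereas a slow, lasting current appears in both groups. The latter probably reflects overlapping activation and availability, though a separate persistent gating mode is possible. An overall maximum can therefore assign resurgence to empty-vector cells.

Measure the early hump that controls lack. One practical interval begins at 4 ms and ends before the slow current develops. Divide its largest inward value by the transient peak at −30 mV. Report the current after 990 ms separately, and do not subtract it, since it arises after the hump.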